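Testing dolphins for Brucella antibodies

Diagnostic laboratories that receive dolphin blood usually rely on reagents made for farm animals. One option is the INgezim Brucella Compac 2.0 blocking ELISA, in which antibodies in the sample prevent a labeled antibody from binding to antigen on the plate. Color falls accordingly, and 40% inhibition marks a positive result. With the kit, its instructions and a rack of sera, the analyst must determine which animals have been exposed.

Concentrated dolphin serum can suppress color even without exposure, so the livestock dilutions yield false positives, roughly a fifth of unexposed animals at 1:5 and fewer at 1:10. Use 1:20 instead, mixing 5 µL serum with 95 µL diluent, and leave the cut-off unchanged. At 1:40, infected animals begin to escape detection.

Evidence for this setting is limited. Verify it by testing known-negative and culture-confirmed dolphin sera at all four dilutions. Among those that leave every negative below the cut-off, choose the one that detects the most infected animals.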